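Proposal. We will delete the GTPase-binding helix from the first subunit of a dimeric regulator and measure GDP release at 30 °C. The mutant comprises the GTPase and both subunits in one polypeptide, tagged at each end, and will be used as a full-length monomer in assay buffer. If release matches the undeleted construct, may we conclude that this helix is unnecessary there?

Review. A warm incubation follows purification, so I considered whether the material could become something else before being read. Unfixed, thawed brain, for example, digests itself during warm staining. In complexes like yours, losing a partner-binding helix can release a separately expressed subunit, whose wild-type homodimers may cover for the deletion.

That requires a subunit able to leave. Both of yours belong to the same covalent chain, so the full-length monomer has none to shed. Go ahead with the ordinary comparison, using matched concentrations and independent preparations. Equal rates would support the conclusion that this construct does not need the first helix for release while the second is present.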